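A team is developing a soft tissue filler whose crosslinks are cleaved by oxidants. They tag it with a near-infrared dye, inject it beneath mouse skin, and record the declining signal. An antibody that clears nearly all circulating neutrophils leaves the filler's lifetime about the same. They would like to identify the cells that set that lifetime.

A fading implant reports chemical cleavage, which need not be proportional to cell number. Suppose normal neutrophils supply S times the oxidant needed for full-speed cleavage. With a fraction f remaining, a simple model gives relative speed = min(1, fS). An unchanged lifetime then follows whenever fS is at least one, even if neutrophils do everything. Their role is still undetermined.

Obtain f by dividing depleted by control implant counts, with intracellular Ly6G staining, early and around the control half-life. Since antibodies rarely bring f to zero, concentrate on eliminating S. Compare gp91phox-deficient mice, lacking the phagocyte burst, with controls of matching sex and background, recording plateaus and half-lives from baseline-normalized signal.

Then push f toward zero and let it recover through irradiation and stem cell transplantation. Sample filler during the plateau and at its end, and confirm that hydrolyzing oxidized alginate degrades normally in such hosts.

Stalling without the burst and restarting with neutrophil arrival would implicate functional neutrophils without excluding macrophages. The surplus model is unproven, so rely on these experiments.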